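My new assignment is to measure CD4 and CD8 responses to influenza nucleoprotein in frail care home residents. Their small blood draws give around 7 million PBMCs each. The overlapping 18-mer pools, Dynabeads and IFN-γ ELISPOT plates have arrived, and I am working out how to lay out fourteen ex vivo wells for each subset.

Two separate depletions would need twice this blood. Instead, I will put everything through anti-CD8 beads and plate both fractions at 500,000 starting-cell equivalents per well. Bead-attached CD8 cells roughly match CD4-depleted PBMCs without added presenting cells, provided they get about 3.3 µg/ml of each peptide. My CD4 cells stay unbound and get 0.33 µg/ml, since either bead capture or the higher dose may cost about two thirds of their spots. Support for those losses is slim, so I will titrate both fractions in a few responders, keeping DMSO equal.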